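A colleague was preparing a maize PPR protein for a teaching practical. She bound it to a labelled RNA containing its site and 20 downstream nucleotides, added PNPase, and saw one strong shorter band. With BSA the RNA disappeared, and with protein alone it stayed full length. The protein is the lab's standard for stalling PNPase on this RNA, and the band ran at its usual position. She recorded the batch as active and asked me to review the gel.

Her reading is sound. Tails cause trouble when PNPase loads on them and then degrades through a protein's site, which is why an untested protein is best tried first on RNA ending 0–1 nt after that site. This protein is already an established barrier on this very substrate, so no redesign is needed. She should keep the tail and score the shorter band as usual. Outcomes differ among proteins and laboratories, making a check worthwhile, and her band and control lanes supply it. The batch can go to the class.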